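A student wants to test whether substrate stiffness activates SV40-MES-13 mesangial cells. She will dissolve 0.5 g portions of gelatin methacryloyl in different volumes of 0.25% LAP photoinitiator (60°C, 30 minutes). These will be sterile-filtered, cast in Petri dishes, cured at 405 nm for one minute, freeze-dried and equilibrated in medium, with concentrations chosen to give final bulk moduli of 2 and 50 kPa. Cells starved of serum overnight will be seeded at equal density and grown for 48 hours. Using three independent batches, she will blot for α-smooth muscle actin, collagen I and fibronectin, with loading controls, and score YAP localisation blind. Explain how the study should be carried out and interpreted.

The comparison assumes that the two substrates differ only in stiffness. However, dissolving a fixed mass in different volumes changes gelatin concentration, and gelatin also supplies the adhesion motifs and protease-sensitive sites. A 25-fold modulus difference would need roughly a three- to fivefold concentration difference. Adhesion sites may be plentiful in both gels, but their contribution cannot be assumed to cancel.

Freeze-drying introduces a larger difference. Ice crystals template pores, generally leaving large, open ones in dilute gels and smaller ones with thicker walls in concentrated gels. Cells will tend to fall into one scaffold and stay nearer the surface of the other, so equal seeding will not give equal crowding, spreading or contact geometry. All of these regulate YAP strongly enough to mimic or mask a stiffness response. Moreover, a sponge's bulk modulus includes its voids, whereas a cell grips a wall of concentrated polymer. The cells therefore need not experience 2 and 50 kPa.

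The blots carry a further unequal background. Gelatin derives from collagen I, and the scaffolds can retain serum fibronectin, so whole-scaffold lysates may contain material that tracks gel concentration. A cellular loading control cannot correct this. Cell-free scaffold blanks, together with procollagen or transcript measurements, can resolve it.

As planned, higher activation markers and more nuclear YAP on the concentrated gel are plausible, but would show only a response to the formulation as a whole. To test stiffness, she should omit freeze-drying and use flat, continuously hydrated gels at one gelatin concentration, varying methacrylation or light dose. If that cannot span the range, polyacrylamide gels with matched ligand coating will. Surface modulus should be measured by indentation in medium at 37°C, and attachment and final cell density checked. A response that persists under those conditions can reasonably be attributed to stiffness.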